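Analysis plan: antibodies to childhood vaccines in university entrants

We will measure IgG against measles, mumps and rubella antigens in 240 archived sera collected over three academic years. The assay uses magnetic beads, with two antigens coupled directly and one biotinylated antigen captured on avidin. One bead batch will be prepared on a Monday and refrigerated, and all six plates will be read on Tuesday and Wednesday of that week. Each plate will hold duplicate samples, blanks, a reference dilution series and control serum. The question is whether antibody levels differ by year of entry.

Beads will be held at 4°C in the dark, and results will be analysed by routine calibration. Storage would need different handling if one coupled batch had to last for weeks or months. Antigen signals can then drift in either direction, particularly with avidin capture, which is the reason for freezing single-run aliquots at −80°C. Here the final plate is read two days after coupling. The three years describe serum collection and add nothing to the age of the beads, so neither frozen bead aliquots nor a bead-age adjustment is required.

Sera will be randomised across plates with entry years balanced. We will accept readings based on at least 30 beads per region, subtract blank fluorescence and interpolate each antigen's values from its reference curve on the same plate. Samples with discordant duplicates or readings above the usable range will be repeated that week, as will plates whose controls fail.

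Log antibody levels will be compared by linear regression on entry year and plate. We will report geometric mean ratios with 95% confidence intervals for each antigen.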